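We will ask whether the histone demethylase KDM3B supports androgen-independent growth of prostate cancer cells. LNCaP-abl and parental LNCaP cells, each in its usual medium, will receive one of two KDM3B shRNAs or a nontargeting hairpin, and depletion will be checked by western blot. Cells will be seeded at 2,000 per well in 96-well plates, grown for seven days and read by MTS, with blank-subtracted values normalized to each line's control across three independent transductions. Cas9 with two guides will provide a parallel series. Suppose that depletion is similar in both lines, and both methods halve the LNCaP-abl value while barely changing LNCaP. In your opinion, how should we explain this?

The best explanation is that KDM3B supports the androgen-independent growth of LNCaP-abl, while parental cells in their usual medium have little need for it. Agreement between two hairpins and two guides makes off-target effects unlikely, and similar depletion argues against the parental cells simply retaining more protein.

MTS does measure dye reduction, so could this be metabolism alone? KDM3B loss would have to halve reduction per cell, in just one line, while leaving a week of growth untouched. That is unlikely, since a metabolic defect so large would probably slow growth too. Fewer viable cells is the natural reading, and roughly one lost doubling over seven days would account for it.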